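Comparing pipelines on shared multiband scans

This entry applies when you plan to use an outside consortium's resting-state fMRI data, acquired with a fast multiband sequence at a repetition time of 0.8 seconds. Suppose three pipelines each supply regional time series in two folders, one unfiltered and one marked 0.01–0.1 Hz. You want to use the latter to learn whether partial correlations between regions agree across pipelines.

Folder names do not prove processing. In ABIDE I, another fMRI release, the NIAK pipeline's "filtered" regional series without global signal regression are unfiltered duplicates. If your consortium's files share that fault, you would mistake filtering differences for pipeline differences.

1. Subtract each pipeline's unfiltered series from its filtered series for a few subjects and one atlas. A maximum absolute difference of zero shows that the option did nothing.

2. Plot both spectra, sampled at 1.25 Hz, since identical files could both be filtered. Look for a sharp drop above 0.1 Hz, because even unfiltered signal is mostly slow.

3. Trust labels where only the filtered variant drops. Otherwise, confirm across subjects to establish the fault's extent.

4. Match the processing to remove the confound. If the affected pipeline filtered both variants, use filtered series throughout; if neither, use unfiltered series throughout.

5. Measure pipeline gaps before and after matching. Filtering's small effect on network contrast in ABIDE I need not carry over to fast sampling or partial correlations. Report the matched comparison.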